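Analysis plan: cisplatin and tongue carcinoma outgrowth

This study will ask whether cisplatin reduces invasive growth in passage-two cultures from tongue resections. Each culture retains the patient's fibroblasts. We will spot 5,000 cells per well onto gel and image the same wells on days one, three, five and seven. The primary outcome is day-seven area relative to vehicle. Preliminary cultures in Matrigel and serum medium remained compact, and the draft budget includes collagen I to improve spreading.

Omit collagen I and cast every gel from pure Matrigel at 4 mg/mL. Fibroblasts contract collagen-containing gels, often destroying them around day five, and that loss of area could be scored as cisplatin sensitivity. To obtain invasion, all arms will receive complete Endothelial Cell Growth Medium 2 combined 1:1 with one pooled batch of medium conditioned by cancer-associated fibroblasts.

Because these conditions have had little validation, we will inspect each isolate's untreated wells through day seven before comparing areas. Retracted gels will be reported as technical failures and never as responses.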